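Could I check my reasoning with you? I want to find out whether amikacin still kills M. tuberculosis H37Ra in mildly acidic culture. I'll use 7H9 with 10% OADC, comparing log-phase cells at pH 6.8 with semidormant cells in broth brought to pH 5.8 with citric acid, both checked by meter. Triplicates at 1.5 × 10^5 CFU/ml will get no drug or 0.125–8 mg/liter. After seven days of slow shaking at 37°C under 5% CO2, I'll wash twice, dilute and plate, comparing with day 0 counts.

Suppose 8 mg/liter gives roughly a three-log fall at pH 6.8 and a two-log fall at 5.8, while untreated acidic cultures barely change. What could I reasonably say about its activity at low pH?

If my conclusion turned out wrong despite tidy controls, I would look first at something that acts only when the drug is present. Citrate is a candidate, because it binds magnesium and calcium, which can antagonise aminoglycosides, and untreated cultures would not reveal that interaction. I would probably be adding a few millimolar, enough to lower free magnesium. However, 7H9 already contains citrate, protonation weakens its binding at pH 5.8, and the antagonism is most pronounced in Gram-negative outer membranes. To overturn my reading, citrate would have to create most of a hundredfold kill. A modest shift in potency is more plausible, and stable untreated counts argue against the broth itself being lethal.

Next I would suspect that the pH crept upwards during the week and restored activity. But the inoculum is small and hardly growing, so it has little capacity to neutralise the medium, and 5% CO2 would not make it more alkaline. The untreated cells staying static also suggests the acid stress persisted. A day 7 pH reading would confirm that easily.

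Lastly, could the fall arise during recovery? Two washes should reduce 8 mg/liter to well below inhibitory levels, and cells lost in washing would also be lost from untreated cultures. The expected survivors, roughly 1,500 CFU/ml in acid and 150 at pH 6.8, are countable provided I include undiluted or lightly diluted samples.

I could reasonably say that amikacin retains substantial killing activity against semidormant H37Ra at pH 5.8 in citrate-acidified 7H9, with 8 mg/liter removing about 99% of culturable cells in seven days, against 99.9% at pH 6.8. Because the comparison is with day 0, this is a real loss of viable counts. The somewhat smaller kill fits both weaker aminoglycoside uptake in acid and slower growth, which this design does not separate.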